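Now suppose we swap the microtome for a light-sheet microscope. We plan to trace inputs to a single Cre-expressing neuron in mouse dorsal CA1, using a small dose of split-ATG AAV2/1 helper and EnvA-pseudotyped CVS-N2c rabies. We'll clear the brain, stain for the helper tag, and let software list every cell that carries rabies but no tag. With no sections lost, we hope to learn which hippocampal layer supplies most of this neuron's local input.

Up to about 20 cells near such an injection get labelled even without Cre, and they show no clear tag. Those cells really contain rabies, so better imaging won't stop your software calling them inputs. Medial entorhinal cortex is spared, but our question is local. So image a few no-Cre brains too, matching virus lots, doses and survival time. Take the largest local count among them away from both your leading layer and the local total. Name that layer as the main source only if it still supplies the majority.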